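Whatever travels with a sample can hinder the next reaction. In rapid nanopore library preparation, adding more DNA extract can give a poorer library. The extra volume brings extra elution buffer, and one commercial buffer reportedly inhibits the reaction, possibly through its azide preservative.

Similarly, removing human cells from a positive blood culture sounds like a good way to sequence more bacterial DNA. Yet the resulting extracts can quickly disable the sequencer's pores, probably through carried-over contaminants. In both cases, preparation seems to leave something harmful behind.

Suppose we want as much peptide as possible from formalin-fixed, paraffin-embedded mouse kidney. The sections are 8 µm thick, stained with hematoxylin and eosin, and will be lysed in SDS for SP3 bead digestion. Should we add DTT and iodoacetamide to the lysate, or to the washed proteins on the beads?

Here too, an earlier treatment follows the sample into a reaction that it may disturb. Our counterpart to the elution buffer is the stain, so the first route risks wasting tissue. With human brain stained this way, reducing and alkylating in the lysate can cost up to 80% of the peptide, probably because of eosin. Cleaning first restores roughly the unstained yield.

So take the second route. Bind in 70% acetonitrile, wash twice with 70% ethanol and once with acetonitrile, and only then reduce, alkylate and digest. Since kidney may differ, try both orders on spare stained and unstained sections, and measure peptide yield fluorometrically.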